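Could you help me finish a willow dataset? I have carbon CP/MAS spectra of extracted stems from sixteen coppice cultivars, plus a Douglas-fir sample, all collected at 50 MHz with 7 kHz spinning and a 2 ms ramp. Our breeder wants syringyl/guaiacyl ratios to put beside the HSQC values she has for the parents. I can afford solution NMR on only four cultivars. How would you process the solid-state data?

The usual first move is to match the fir to the 148 ppm shoulder and subtract it. Your cultivars would fall in about the right order, but bunched together at around half their proper ratios, making them look poorer in syringyl than their parents. The likely culprit is fir's own intensity at 153 ppm, which cancels genuine syringyl signal.

I would build one pseudo-Voigt model with syringyl at 153 ppm, guaiacyl at 148.5 and 146.5 ppm, and any adjoining signals. Borrow initial positions and widths from carbon correlation data on labeled wood if you can. Tune it lightly on a middling cultivar, moving centers only about 0.1 ppm. Then hold every position, width and shape constant, and fit all sixteen by amplitude alone. Using areas, take A(153)/[A(148.5) + A(146.5)].

Redo this about seven times, stepping the initial Gaussian share from 90% to 10%, and quote the mean and standard deviation.

The approach rests on poplar, and experience elsewhere is uneven. Check residuals for your two highest and two lowest cultivars, and spend your HSQC budget on them.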